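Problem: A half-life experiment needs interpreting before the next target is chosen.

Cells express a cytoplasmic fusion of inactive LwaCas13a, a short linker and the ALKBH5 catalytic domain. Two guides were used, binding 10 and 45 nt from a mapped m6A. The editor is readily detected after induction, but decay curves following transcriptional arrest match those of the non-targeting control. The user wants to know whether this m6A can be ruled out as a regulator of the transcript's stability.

The usual response is to accept matching curves as a negative result, but that assumes the mark came off. Neither guide covers the methylated adenosine, so it probably stayed. Although ALKBH5 favours single-stranded substrates, this particular fusion works through overlapping guides, and spacing borrowed from other Cas13 editors can leave it ineffective.

Remedy: Select two or three unique 28-nt stretches that include the adenosine, starting with 14 bases upstream, the A itself and 13 downstream. Reverse-complement them to make spacers. Induce for about a day and test removal by SELECT, a site-specific elongation and ligation qPCR. Compute 2^(−ΔΔCt) against an unmethylated position on the transcript and uninduced cells. A rise indicates demethylation. Assay the old guides too, because the distance limit is not well established across transcripts.

Repeat the decay curves with the best guide, comparing the active editor with its inactive H204A version and a non-targeting control. Stabilisation beyond H204A supports a role for the mark. Removal is partial, so even then a flat result cannot exclude a small effect.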